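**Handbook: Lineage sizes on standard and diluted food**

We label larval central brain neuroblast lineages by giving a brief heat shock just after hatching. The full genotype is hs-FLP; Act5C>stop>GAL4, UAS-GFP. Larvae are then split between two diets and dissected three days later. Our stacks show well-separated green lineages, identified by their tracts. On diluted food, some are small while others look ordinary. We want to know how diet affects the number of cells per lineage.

Discarding the ordinary lineages as false clones would exaggerate the diet effect. False clones arise when central brain neuroblasts heritably silence tub-GAL80 and their GFP is mistaken for evidence of homozygosity. These larvae carry no GAL80, and GFP simply traces descent, so count as usual.

1. Code the stacks, so that knowing the diet cannot influence scoring.
2. Count cells in every well-separated clone, because ordinary sizes belong in the result.
3. Compare matching lineages between diets, using larvae as replicates, because clones within one animal are not independent.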